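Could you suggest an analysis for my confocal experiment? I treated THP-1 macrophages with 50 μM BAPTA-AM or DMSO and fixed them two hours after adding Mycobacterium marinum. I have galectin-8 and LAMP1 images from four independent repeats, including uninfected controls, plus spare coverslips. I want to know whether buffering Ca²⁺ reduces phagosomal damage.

Co-stain your spare coverslips for galectin-3 and make that your damage readout. Galectin-8 recruitment can itself need local Ca²⁺ leakage, so BAPTA-AM can erase its signal from phagosomes that remain damaged. Galectin-3 still reaches them.

Count galectin-3-positive compartments per cell, independently of galectin-8 masks. Subtract each arm's uninfected mean from its infected mean, then compare arms, paired by repeat. Score galectin-8 separately as a recruitment response.

Galectin-3 mainly detects extensive damage, so use release of preloaded dextran to examine small lesions or confirm apparent protection.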